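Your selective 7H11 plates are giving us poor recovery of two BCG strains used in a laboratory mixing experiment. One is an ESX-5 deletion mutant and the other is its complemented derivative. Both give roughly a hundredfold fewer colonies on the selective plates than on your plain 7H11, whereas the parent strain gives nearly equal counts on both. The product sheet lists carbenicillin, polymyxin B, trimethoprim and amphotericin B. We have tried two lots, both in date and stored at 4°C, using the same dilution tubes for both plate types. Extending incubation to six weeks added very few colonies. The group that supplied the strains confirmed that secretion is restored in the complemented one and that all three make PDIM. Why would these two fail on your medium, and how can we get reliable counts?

Most likely, both strains share a leaky outer membrane that admits one of the antibiotics, probably carbenicillin. Leakiness makes the normally essential ESX-5 dispensable, so isolating a deletion selects for envelope defects. These survive complementation, and normal PDIM doesn't exclude them.

To check this in your BCG, compare all three strains on triplicate lawns with ampicillin plus clavulanic acid discs. Larger zones in both derivatives support a background defect, which could also skew competition against the parent. Ask the supplying group whether they carry mspA, a porin gene used to make ESX-5 deletions viable. If PCR for it is negative, sequence for a shared secondary mutation.

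For reliable counts, use plain 7H11, distinguishing strains by their markers or colony PCR. If contamination is a concern, spot dilutions of all three strains on plates containing each supplement singly, then omit whichever inhibits. Amphotericin B alone should be tolerated, but confirm recovery against plain plates using a known mixture.

Please repeat any ratios measured on the selective plates, as a hundredfold loss is too large to correct reliably.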